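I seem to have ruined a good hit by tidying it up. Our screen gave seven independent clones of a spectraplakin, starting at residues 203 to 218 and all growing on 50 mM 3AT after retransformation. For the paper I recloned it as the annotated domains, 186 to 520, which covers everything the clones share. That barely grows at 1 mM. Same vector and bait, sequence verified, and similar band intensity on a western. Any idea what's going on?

Most likely you added back something inhibitory. Seven independent clones starting within 16 residues of each other suggest that the screen selected for losing what lies just upstream, and your construct restores 17 to 32 residues of it.

Check what 186 to 218 corresponds to in your isoform, helix by helix. I suspect it includes the first helix of CH2. In β-spectrins that helix can suppress binding nearby even with CH1 gone, so a prey cut neatly at the domain boundary can be far weaker than one starting inside it. Spectraplakins have related CH domains, but may not behave the same way. If it is instead the start of CH1, you have repaired a broken actin-binding domain, which could close up and hide the binding site, or hold the prey on actin and out of the nucleus. None of these would change the western.

Two other causes are worth checking. Library clones often carry adaptor-encoded residues, so your tidy fusion may have lost a useful spacer after the activation domain. And if you inferred the shared region from 5' reads, sequence the 3' ends, since the clones may run beyond 520 or contain a different splice form.

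The quickest test is to make two constructs with the same junction as your new one: your best clone's start to 520, and 186 to that clone's end. Spot them beside the original clone and 186 to 520 at 0, 1, 10 and 50 mM 3AT, with empty bait controls. If only the first is strong, the extra N-terminal residues are responsible. If only the second is, extend the C terminus. If neither is, restore the library linker on the shorter start, then the original end too.

To separate masking from sequestration, compare the long and short versions in a pull-down with purified proteins. Equally good binding points to a problem in yeast, such as localisation, whereas weak binding by the long one supports masking. If neither binds, the test is inconclusive. Include an unrelated bait, bait point mutants and an equivalently truncated paralogue in the yeast tests too, because a truncated domain can be sticky.

For the paper, use the boundaries that work and show 186 to 520 alongside them, holding off on calling it autoinhibition until the pull-down agrees.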